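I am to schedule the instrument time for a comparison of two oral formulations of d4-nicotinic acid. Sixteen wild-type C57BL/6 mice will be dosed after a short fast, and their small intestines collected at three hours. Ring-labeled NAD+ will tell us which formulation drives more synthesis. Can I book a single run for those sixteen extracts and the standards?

The readout asks for more than synthesis, since the product must also keep the marked ring. A requirement like that hides activity if a substantial share goes by a route that doesn't satisfy it. That happens when NAD synthetase is missing: the intestine gains unlabeled NAD+, probably because BST1 trades the base of nicotinic acid riboside for endogenous nicotinamide. For such mice I would need room for vehicle samples, to measure the rise in total NAD+.

But these animals are wild types. Their Preiss–Handler pathway is intact and carries the ring through to NAD+, so label captures the main response. I'll book the single run and randomise the sixteen extracts within it. I'll compare labeled NAD+ per tissue mass between formulations, expecting mostly M+3 because redox cycling removes one deuterium.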